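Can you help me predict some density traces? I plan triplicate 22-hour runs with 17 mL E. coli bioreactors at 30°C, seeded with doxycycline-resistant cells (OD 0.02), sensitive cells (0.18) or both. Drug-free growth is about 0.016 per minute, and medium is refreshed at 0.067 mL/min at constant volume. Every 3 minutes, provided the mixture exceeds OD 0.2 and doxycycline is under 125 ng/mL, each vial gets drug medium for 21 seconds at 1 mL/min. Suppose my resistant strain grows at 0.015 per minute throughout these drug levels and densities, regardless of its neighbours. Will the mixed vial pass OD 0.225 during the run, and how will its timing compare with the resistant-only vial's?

Resistant cells that ignore both drug and neighbours should carry the mixture past OD 0.225. Washout could prevent that, but only if dilution matched their growth. Dosing adds at most 0.35 mL every three minutes, so total flow peaks near 0.18 mL/min, or 0.011 per minute. Resistant cells therefore still gain at least 0.004 per minute, rising to 0.011 without dosing, and climb from 0.02 to 0.225 in roughly four to ten hours.

With identical dosing, the mixed vial contains the same resistant population plus sensitive cells. It will cross well within 22 hours and no later than the resistant-only vial, possibly much earlier if sensitive cells overshoot before the drug acts.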